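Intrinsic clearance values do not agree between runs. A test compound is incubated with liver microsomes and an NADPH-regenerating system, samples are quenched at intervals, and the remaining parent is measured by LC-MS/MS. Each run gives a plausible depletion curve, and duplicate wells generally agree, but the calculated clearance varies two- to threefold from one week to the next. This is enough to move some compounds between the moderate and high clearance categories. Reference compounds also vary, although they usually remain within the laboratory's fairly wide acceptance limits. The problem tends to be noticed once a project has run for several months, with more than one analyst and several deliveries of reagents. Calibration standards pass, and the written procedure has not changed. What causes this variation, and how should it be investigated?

The likeliest cause is a change in the enzyme activity going into each run, particularly from different microsome lots. Agreeing duplicates and moving reference compounds point to something shared by the whole run, and calibration standards test only the measurement.

The main candidates, in order, are:

1. Microsome lots or handling differ. Individual enzyme activities vary between pools, and repeated thawing or warm standing reduces them. Reserve one large-pool lot per project, use single-use aliquots and compare new lots with the old before switching.
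2. The regenerating system is weak. Ageing components can slow turnover or flatten the curve late. Prepare it fresh, and test it against fresh 1 mM NADPH.
3. Analysts interpret the procedure differently. Solvent content, stock mixing, preincubation and actual well temperature all matter. Keep DMSO at or below 0.1% and total organic below 1%, and verify 37 °C and pH 7.4. Hold protein and substrate constant, typically at 0.5 mg/mL and 1 µM.
4. Curves are fitted differently. Including a late plateau lowers the slope, while less than about 20% depletion gives an unreliable one. Set common rules for selecting points.

Start with the existing data. Refit several high and low runs identically, then plot reference clearance by date, marking lots and analysts. A step at a delivery suggests reagents, gradual decline suggests storage, and clustering by person suggests technique. If all references move together, suspect cofactor, protein delivery or temperature. If they move differently, suspect the microsome lot or solvent inhibition.

Next, have two analysts each test two microsome lots with current and fresh cofactor on the same day. Use shared stocks of midazolam, dextromethorphan and one affected compound, include NADPH-free controls, and repeat on another day. If nothing separates, check stock concentrations, solubility and time-zero recovery.

Finally, tighten the reference limits using runs under the corrected conditions, and retest compounds near category boundaries side by side. Normalise historical results only to a reference cleared by the same enzyme.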